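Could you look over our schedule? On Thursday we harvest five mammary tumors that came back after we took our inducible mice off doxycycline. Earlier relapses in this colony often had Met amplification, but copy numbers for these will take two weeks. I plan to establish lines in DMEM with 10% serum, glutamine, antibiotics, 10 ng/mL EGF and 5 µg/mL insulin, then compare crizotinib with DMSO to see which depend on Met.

Get recombinant hepatocyte growth factor (HGF) before Thursday. Met-amplified cells may need it even in your rich medium. Without it, they could be outgrown, or divide so little that crizotinib appears ineffective.

1. Since copy numbers are pending, divide every digest at first plating between your medium and the same medium with 250 ng/mL HGF. Keep the EGF and leave out doxycycline.

2. Run Met qPCR on tumors and early cultures, using a reference gene and normal tissue, to see which cultures retain amplification.

3. Bank stocks, then lower HGF as far as growth and copy number allow.

4. Give each line, including a non-amplified control, DMSO or 500 nM crizotinib for three days, both with and without HGF.

5. Express growth as log2(final count/starting count) and assess the drug separately in each medium. A control that fails to grow tells you nothing about resistance.

6. Verify that HGF raises phospho-Met and crizotinib suppresses it.

Nobody knows how common the requirement is, and results elsewhere conflict, so check your paired cultures before making supplementation permanent.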